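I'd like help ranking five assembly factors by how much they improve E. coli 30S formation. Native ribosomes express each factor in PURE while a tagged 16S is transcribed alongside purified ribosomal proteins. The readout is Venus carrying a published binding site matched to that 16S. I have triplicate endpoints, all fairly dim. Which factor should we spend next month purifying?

Most people would rank by fold change over the factor-free reaction, but Venus made by native ribosomes would distort those ratios. Such leak varies between labs, from undetectable to roughly 10% of normal expression, so measure yours first. Using native ribosomes alone, divide your reporter's output by that of Venus with a normal Shine–Dalgarno (SD) sequence.

If it leaks, consider complementing both the standard strong SD and the anti-SD, supplying bS1, and retesting. This can reach background, about 2%. New subunits may read other messages, provided native ones ignore Venus. Then rerun and rank the factors.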